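Anyone purifying a histidine-tagged protein would expect it to stick to nickel resin, provided it is soluble. Fusions with positively charged peptides often flow through instead. The tag may be tucked away, although this is unproven, and incubation with a mild detergent improves recovery.

In vaccine screening, plentiful HIV envelope protein can stain faintly because a sugar chain stands over the antibody's target. Antibodies against other regions still find it. Both methods depend on one small patch being exposed.

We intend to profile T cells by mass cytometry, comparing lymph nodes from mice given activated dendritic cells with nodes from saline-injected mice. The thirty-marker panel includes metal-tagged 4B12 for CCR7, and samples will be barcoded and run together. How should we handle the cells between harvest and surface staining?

Again, one patch reports on a whole protein, and samples in which it is more often covered will read low. Here CCR7 carries the patch, and the transfer may raise the supply of chemokine that covers it. Recipients' cells could then be wrongly clustered as effectors.

In flow cytometry, bound CCL19 can keep 4B12 off receptors that are still at the surface. Results differ among labs, and the effect is only a suspicion for this instrument, so test it. The cells must stay intact, so use brief acid instead of detergent.

1. Keep suspensions cold, and divide them before barcoding or fixation.
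2. Give one portion ice-cold 0.2 M acetic acid with 0.5 M NaCl, piloting 15–60 seconds, and the other a mock wash.
3. Neutralize immediately, wash twice and stain alike.
4. Confirm that viability and other markers survive, then see whether stripping narrows the CCR7 difference.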